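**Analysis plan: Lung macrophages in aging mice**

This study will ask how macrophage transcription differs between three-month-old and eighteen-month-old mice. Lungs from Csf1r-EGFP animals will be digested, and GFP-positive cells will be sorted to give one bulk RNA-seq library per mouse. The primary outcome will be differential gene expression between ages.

Library preparation will require at least 95% macrophages at both ages, assessed by staining sorted cells for validated mouse macrophage and non-macrophage markers. Whole five-day mpeg1.1:GFP zebrafish sorts contain several other cell types. A comparable mixture here could make changing composition resemble transcriptional aging.

If either age fails, we will first try a second macrophage reporter. Because better purity and retention of subsets are not assured, we will restain the collected cells and inspect the excluded fraction. Should purity remain inadequate, we will compare marker-identified macrophages by single-cell RNA-seq.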